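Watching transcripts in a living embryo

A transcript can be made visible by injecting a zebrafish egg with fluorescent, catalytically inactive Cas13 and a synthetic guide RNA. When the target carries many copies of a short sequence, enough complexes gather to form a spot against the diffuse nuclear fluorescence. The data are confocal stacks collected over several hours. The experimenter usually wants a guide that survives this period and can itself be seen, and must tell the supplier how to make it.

Every true spot depends on the protein recognizing the direct repeat, which occupies one end of its guide. The two ends are therefore not interchangeable. Attaching a dye wherever convenient, or protecting both ends as for Cas9, alters the part that must be recognized. With dPspCas13b, Cy3 on the repeat end can eliminate labeling, probably by disturbing folding or binding.

Place all added chemistry on the free spacer end and keep the repeat native. PspCas13b guides run 5′-spacer-repeat-3′, so a fluorescent guide is written 5′-Cy3-spacer-repeat-3′-OH. The dye alone improves contrast over an unmodified guide. Three terminal spacer nucleotides bearing 2′-O-methyl phosphorothioate (MS) are optional with the dye and sufficient without it. RfxCas13d guides run in the opposite order and take MS at the 3′ end.

The evidence against repeat modification is narrow and does not show that MS alone is harmful there, but that end needs no protection through gastrulation. Check each design beside unmodified and non-targeting guides, score spots in the protein channel, and verify them by single-molecule FISH.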